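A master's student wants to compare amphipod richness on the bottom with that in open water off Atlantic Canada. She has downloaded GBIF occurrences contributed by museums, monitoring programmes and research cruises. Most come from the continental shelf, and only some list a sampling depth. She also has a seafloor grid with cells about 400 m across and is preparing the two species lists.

**Question 1. What should she expect if she simply drops every record deeper than its grid cell?**

She should allow for losing roughly half of those that list a depth, chiefly on the shelf. In mixed compilations, the remainder may be only around 5% benthic. A likely, though unproven, reason is that bottom samples lie right at the cutoff, where minor inaccuracies tip whole stations over it. Her bottom list could therefore shrink through the loss of perfectly good observations.

**Question 2. How should she sort the records instead?**

She first draws a meaningful boundary, such as the 500 m contour, and removes records that claim a greater depth while lying on its shallow side. This usually takes only a few per thousand and says nothing about errors within zones. Records without depths get a zone by location and a flag, and remain available for overall richness and coverage.

Next she finds d, the sampling depth minus the seafloor depth, with downward positive, and sets a tolerance t from reported depth accuracy. A record is planktonic when d < −t, benthic when |d| ≤ t, and below the seafloor when d > t. The last group is flagged and stored but enters neither list. She reports contour exclusions, cell failures and coastal records with no cell as three separate numbers.

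**Question 3. How can she tell whether the comparison is trustworthy?**

These proportions have not held consistently between labs, so she measures her own on a random sample before the full run. She then maps the failures and breaks them down by provider, station, decade and zone. Slight excesses point toward grid resolution, and large or uniform ones toward metadata. She shows how counts respond to changing t, without assuming most failures will return. Finally, she traces known burrowing amphipods. If many are flagged or called planktonic, low bottom richness may reflect her sorting.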